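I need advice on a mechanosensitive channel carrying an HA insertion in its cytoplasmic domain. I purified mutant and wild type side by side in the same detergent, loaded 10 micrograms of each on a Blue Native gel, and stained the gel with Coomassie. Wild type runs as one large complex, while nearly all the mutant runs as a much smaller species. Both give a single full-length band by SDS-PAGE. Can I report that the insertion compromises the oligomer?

Yes. A missing complex needs extra caution when it is detected by immunoblotting, because antibodies can recognize a small species yet overlook the assembled one. You stained purified protein directly, so your bands do not depend on epitope exposure, and probing with antibodies would add nothing to this conclusion.

Read the gel as usual. Repeat with an independent preparation, show the lanes together, and report that the insertion impairs formation or stability of the oligomer under these conditions. Name the detergent, since the result describes the solubilized channel.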